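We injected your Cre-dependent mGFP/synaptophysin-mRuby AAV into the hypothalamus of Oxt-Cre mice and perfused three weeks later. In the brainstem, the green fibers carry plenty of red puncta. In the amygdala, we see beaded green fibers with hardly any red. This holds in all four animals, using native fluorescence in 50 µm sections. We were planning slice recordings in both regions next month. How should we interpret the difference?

The likeliest interpretation is that the amygdala fibers have fewer or smaller clusters of synaptic vesicles, which still leaves them capable of releasing oxytocin. Synaptophysin mainly marks small clear vesicles and is a poor reporter of the dense-core vesicles that carry the peptide. This fits the known anatomy, with brainstem input coming largely from parvocellular neurons and amygdala input including magnocellular collaterals. Your brainstem puncta show that the construct works.

The next possibility is that small puncta fall below native detection, and the third is that these are passing axons, since beading alone does not establish release. To separate them, stain spare sections with an antibody validated against mRuby, as many DsRed and mCherry antibodies recognize it poorly. Add oxytocin or neurophysin I staining in far red, and collect 63x stacks with identical settings in both regions. Count puncta per length of green axon for each animal. Puncta that appear after amplification indicate a sensitivity problem, while peptide-filled beads with little mRuby support candidate peptide release sites. Straight, unbranched fibers favor passage. If the fibers lack peptide, check that the green cell bodies are oxytocin-positive.

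I would keep both regions in the recording plan. This construct has no opsin, so inject a Cre-dependent ChR2 now if you want to stimulate the fibers, allowing four to six weeks for distal expression. In the brainstem, start with single pulses of 2 to 5 ms and look for fast glutamatergic currents. In the amygdala, target the fibers, usually in the lateral central nucleus, and also try trains of about 30 Hz for 20 seconds. Watch firing and holding current over the following minutes, leave several minutes between trains, and repeat with an oxytocin receptor antagonist.

If nothing happens, bath-apply the agonist TGOT at about 0.2 to 0.4 µM to check that the cells can respond. An absent fast current alone would not rule out a functional projection.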